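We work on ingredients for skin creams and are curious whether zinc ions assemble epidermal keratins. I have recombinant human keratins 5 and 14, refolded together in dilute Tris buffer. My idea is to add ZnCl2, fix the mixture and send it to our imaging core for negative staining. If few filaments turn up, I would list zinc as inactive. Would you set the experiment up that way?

I would not list it as inactive on that evidence. Hamster vimentin, another intermediate filament protein, gives sparse grids with zinc in low-salt buffer, despite associating reversibly and forming long, thick fibres on glass. Your proteins and buffer differ, so infer neither failure nor fibres from a sparse grid.

Start by borrowing the vimentin conditions. On a glass slide, stir 5 µL of 5 mM ZnCl2 into 5 µL of 10 µM keratin. Apply a coverslip, allow 15 minutes at room temperature, and inspect the unwashed sample by differential interference contrast. Make a matching slide containing your Tris buffer and zinc without protein, since any fibres there are precipitate or debris.

Next, hold keratin for 1 hour with and without 500 µM ZnCl2. Spin at 100,000 g for 30 minutes at 4 °C and compare pellets and supernatants. Extra protein in the zinc pellet shows association, whatever its shape.

Run both assays before booking the core, and count zinc as active if it produces protein-dependent fibres or shifts keratin into the pellet.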